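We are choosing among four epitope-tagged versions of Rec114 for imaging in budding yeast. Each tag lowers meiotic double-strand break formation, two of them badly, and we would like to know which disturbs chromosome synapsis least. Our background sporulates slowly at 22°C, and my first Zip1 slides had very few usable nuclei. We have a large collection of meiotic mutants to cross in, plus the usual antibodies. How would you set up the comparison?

Treat these tagged strains as break-poor hypomorphs, and leave NDT80 functional. Deleting it would fill your slides, but prolonged prophase probably lets weakened machinery keep adding breaks. Some severe spo11 alleles then synapse in most nuclei while others hardly improve, so a bad tag could end up looking like your best. This is an extrapolation to Rec114, which a separate arrested set would test.

1. Follow each isogenic homozygote through sporulation at a constant 22°C, sampling on both sides of 24 hours. Collect at its peak of Red1 staining and synapsis.
2. Costain Red1 and Zip1. Red1 identifies prophase without lengthening it, so keep searching slides until you have 100 or more positive nuclei.
3. Call a nucleus unsynapsed with at most one Zip1 line, partial with two or more, and full with lines throughout.
4. Compare (partial + full) / Red1-positive nuclei, together with full / (partial + full).

Pick a tag whose advantage persists at neighboring harvests and roughly agrees with physically measured crossovers in unarrested cells at 22°C.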